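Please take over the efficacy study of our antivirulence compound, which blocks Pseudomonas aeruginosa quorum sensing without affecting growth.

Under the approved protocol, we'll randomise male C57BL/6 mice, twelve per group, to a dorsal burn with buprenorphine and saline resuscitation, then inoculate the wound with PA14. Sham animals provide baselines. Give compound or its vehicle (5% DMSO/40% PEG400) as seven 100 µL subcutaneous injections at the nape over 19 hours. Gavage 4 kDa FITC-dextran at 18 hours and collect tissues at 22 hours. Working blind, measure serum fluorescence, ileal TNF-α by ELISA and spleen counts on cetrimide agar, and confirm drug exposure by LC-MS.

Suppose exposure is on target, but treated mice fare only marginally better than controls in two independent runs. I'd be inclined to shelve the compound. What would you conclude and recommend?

A small difference between compound and vehicle indicates a weak drug only if the vehicle group represents the disease the drug is meant to treat. Inadequate dosing is an unlikely explanation given the confirmed exposure. Spleen counts might change little with a compound that spares growth, but permeability and ileal TNF-α should still reflect reduced injury. Buprenorphine can slow gut transit and alter dextran absorption, although both groups receive it and there is no clear reason for it to erase a benefit.

The vehicle deserves closer attention. Seven injections deliver 700 µL, containing 280 µL of PEG400 and 35 µL of DMSO. For a 25 g mouse, rough doses are 12 g/kg and 1.5 g/kg respectively, all within 19 hours. The mixture is strongly hyperosmolar and could draw fluid into the injection site, cause osmotic diuresis and strain the kidneys of an animal already at risk of burn shock. Poor gut perfusion could increase leakage, while reduced renal clearance could raise serum FITC-dextran. Both groups would then carry an injury that blocking quorum sensing cannot reverse.

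The vehicle could also act in the opposite direction. DMSO is anti-inflammatory and, at sufficient concentrations, can dampen Pseudomonas virulence factor production. Whether enough reaches the wound is uncertain, but partial protection of controls would leave less room for improvement. Shams cannot resolve either possibility, because they do not show how infected burns progress without solvent. Repeating the experiment simply reproduces the same ambiguity.

The defensible conclusion is that the compound adds little in this formulation, with a real risk that the vehicle has masked efficacy. Masking is plausible rather than established, but shelving should wait for one amended experiment that includes burned, infected mice given volume-matched saline alongside the vehicle and compound groups. If saline and vehicle differ materially, retest in a better tolerated formulation at matched exposure. If they agree, disease is substantial and the benefit remains marginal, shelving is reasonable.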